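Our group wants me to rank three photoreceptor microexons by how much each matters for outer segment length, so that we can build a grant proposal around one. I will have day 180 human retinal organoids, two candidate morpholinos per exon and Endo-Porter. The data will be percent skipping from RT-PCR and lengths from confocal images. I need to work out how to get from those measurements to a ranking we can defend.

Percent skipping in organoids this mature depends heavily on when it is measured, because it builds over four weeks. With PROM1 exon 4, shorter outer segments become obvious only at the end of that period. If I ranked after a few days, I could dismiss an important exon that had barely been skipped yet. If I forced the pace with more oligo, I could end up ranking tissue damage. The timing comes from one oligo and one line, so I'll verify it for each exon.

First, I'll screen each acceptor and donor pair briefly against control morpholino at 25 to 250 µM. That is a practical way to choose, if not demonstrably the best. An oligo that sits at baseline while its partner works can go immediately. I won't carry these concentrations forward, since toxicity increases from 25 µM.

Second, and most important, each chosen oligo gets four weekly doses of 10 µM with 6 µM Endo-Porter. Age-matched organoids get control morpholino and the same feeding. A single dose with washout would save reagent, but it's an open question whether the late increase comes from oligo already inside or from oligo still entering from the medium. I won't base a proposal on that shortcut.

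Third, I'll measure lactate dehydrogenase release against untreated organoids throughout, because I can't assume repeated doses are harmless at this age. A clearly toxic condition leaves the phenotype comparison.

Fourth, I'll run replicate RT-PCR at weeks 1 and 4, calculating skipped product over total product. About half by week 4 is a reasonable expectation for PROM1, though my targets may differ. If an oligo never beats control, I'll revisit its design or delivery and leave that exon unranked.

Finally, I'll image at week 4 and set each change in length beside the skipping achieved. I'll choose the proposal's exon from healthy week 4 cultures with substantial skipping.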